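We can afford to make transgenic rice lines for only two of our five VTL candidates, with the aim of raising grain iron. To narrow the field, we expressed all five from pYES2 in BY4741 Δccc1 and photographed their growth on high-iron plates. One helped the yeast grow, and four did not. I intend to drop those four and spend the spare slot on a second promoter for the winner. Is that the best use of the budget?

Keep all five candidates until you have retested them in DY150 Δccc1. Your shortlist treats four negatives as inactive proteins, yet BY4741 can give no rescue with VTLs that work in DY150, a W303 derivative. Another round of yeast costs little beside rice transformation.

Introduce the five plasmids, empty vector and Arabidopsis VIT1 separately into the DY150 mutant, and include its parent carrying empty vector. Plate a fivefold dilution series on galactose medium without uracil, plus or minus 5 mM FeSO4. Once all strains grow on the plain medium and the controls separate on iron, retain any gene that outgrows the mutant's vector control. How widely background matters is poorly known, so your shortlist may or may not change.

Give remaining negatives a trial on less iron, and check protein levels and targeting before ranking them lower. Then allocate the two slots using evidence from rice as well, especially localisation. Yeast rescue indicates that iron leaves the cytosol, but cannot establish vacuolar storage or promise richer grain.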